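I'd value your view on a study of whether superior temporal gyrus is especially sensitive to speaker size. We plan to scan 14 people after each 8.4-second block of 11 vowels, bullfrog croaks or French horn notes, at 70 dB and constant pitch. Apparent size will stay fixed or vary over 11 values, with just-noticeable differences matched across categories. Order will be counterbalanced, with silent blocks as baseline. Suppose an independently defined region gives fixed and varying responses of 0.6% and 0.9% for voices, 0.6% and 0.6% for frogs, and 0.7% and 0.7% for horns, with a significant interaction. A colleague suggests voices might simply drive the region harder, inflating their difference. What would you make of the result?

A stronger overall response could inflate a difference if varying size multiplied activity by the same factor for every sound. The fixed conditions test this: voices give 0.6%, frogs 0.6% and horns 0.7%, so voices have no general advantage. A shared 50% increase would take frogs to 0.9% and horns to about 1.05%, yet neither moves. A haemodynamic ceiling cannot explain their flat responses, since the same region reaches 0.9%.

The voice changes might instead be easier to notice. Matching just-noticeable differences makes that unlikely to produce a sizeable effect for voices and none for equally discriminable changes in the other sounds. Listeners may hear different sizes as different speakers, but that concerns what the region does with the size cue and does not undermine its sensitivity to it.

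Given the independently defined region and significant interaction, the result supports sensitivity to size variation that is selective for voices among the sounds tested, at 0.3 percentage points against approximately zero. Stronger overall drive does not explain it, although the design does not establish whether the region encodes size itself or the associated vocal tract cues.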